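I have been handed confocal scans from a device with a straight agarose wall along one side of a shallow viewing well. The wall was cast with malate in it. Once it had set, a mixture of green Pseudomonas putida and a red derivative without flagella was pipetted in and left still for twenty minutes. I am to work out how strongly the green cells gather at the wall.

My instinct is to divide green by red, but red may be nearly absent beside the wall, reaching a plateau farther out. Filling probably leaves stagnant, cell-free liquid against the gel. Swimmers would cross 50 µm of it in seconds, while non-swimmers would need nearly two hours, so even indifferent swimmers would look attracted. I need matched scans of swimmers beside a buffer-only wall. I will divide each profile by its distant plateau, then divide malate by buffer. Evidence for the gap comes from another design, so I will check red against the actual gel edge.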